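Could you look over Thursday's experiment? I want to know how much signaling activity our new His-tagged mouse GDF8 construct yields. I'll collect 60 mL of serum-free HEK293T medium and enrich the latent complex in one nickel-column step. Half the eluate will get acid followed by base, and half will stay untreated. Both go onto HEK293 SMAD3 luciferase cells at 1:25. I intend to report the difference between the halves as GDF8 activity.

That difference can overstate it. Partially purified HEK293T medium turns on this reporter after acid even when the producers carried only empty vector. Your untreated half lacks that background, so subtracting it won't help.

1. Take 60 mL of empty-vector medium through the same purification, collecting matching fractions. This is your mock.
2. Hold sample, mock and elution buffer at pH 2.5 with HCl for an hour, then neutralize with NaOH.
3. Plate them at 1:25 beside untreated mock.
4. Duplicate the treated sample and mock wells with 100 nM GASP1. This GDF8/GDF11 antagonist blocks most of a GDF8 preparation's signal and leaves the background. Confirm that it silences a similar dose of pure mature GDF8.
5. Read after 18–24 hours.

If the buffer responds, fix the neutralization or exchange the buffer, and repeat. If the mock and GASP1-resistant signals are too small to affect your assessment, stay with acid. Otherwise, use the activating protease TLL2, which avoids this background. Transfect reporters with 50 ng of its plasmid per well of a 96-well plate, and add latent complex 24 hours later, with mock, GASP1 and no-TLL2 controls.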